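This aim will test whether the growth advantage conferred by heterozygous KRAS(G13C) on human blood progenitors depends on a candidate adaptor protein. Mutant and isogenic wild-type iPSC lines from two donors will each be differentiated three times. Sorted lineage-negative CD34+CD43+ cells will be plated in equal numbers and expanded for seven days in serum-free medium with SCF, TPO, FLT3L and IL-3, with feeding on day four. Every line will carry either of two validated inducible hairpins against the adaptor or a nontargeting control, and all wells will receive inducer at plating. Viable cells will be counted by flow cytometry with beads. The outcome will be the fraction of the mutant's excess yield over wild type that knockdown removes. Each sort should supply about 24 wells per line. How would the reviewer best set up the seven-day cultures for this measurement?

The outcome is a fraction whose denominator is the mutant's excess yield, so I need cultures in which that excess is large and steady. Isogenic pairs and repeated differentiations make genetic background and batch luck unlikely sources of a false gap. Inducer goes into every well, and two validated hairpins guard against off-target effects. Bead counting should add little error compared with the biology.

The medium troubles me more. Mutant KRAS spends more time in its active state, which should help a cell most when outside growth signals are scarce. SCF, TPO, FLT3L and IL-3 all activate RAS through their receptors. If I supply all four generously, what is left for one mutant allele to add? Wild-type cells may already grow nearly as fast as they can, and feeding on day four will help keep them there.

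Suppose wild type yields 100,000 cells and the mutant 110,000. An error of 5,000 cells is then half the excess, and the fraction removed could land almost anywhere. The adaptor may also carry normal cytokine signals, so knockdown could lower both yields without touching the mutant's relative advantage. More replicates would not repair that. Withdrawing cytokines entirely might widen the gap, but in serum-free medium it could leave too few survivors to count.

Which factors I keep may matter more than their dose. Limited experimental evidence on iPSC-derived KRAS(G13C) progenitors indicates that they can survive and cycle better than wild type in SCF plus FLT3L, yet yield fewer cells than wild type when IL-3 is present. My signaling argument predicts only a smaller gap and would not have singled out IL-3. The cause is unsettled and results differ between laboratories, so I need to check these lines. If the reversal occurs, there is no excess for knockdown to remove, and diluting the whole cocktail would still leave IL-3 in it.

I would spend the first sort's 24 wells per line on three hairpin conditions in duplicate across four media: SCF plus FLT3L, that pair with IL-3, that pair with TPO, and the full cocktail. Each factor would stay at its usual concentration, including at feeding. Using only the nontargeting wells, I would see whether IL-3 pushes the mutant-to-wild-type ratio below one. I would then fix the remaining differentiations in the medium giving a countable excess in both donors, probably SCF plus FLT3L, and compare genotypes under the same hairpin, calling it dependence only if their yield ratio also falls.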